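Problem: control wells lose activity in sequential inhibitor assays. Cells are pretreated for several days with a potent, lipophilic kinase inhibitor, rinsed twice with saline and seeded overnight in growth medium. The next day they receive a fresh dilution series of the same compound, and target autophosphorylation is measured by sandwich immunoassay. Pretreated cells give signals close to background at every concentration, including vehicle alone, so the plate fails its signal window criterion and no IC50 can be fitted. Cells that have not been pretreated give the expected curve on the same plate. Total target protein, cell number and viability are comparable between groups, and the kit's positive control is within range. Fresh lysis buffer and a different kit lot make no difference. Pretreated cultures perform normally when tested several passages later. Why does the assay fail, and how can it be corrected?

The most likely cause is inhibitor carryover. A potent, lipophilic compound can accumulate in cells, survive saline rinses and redistribute into the medium overnight. The vehicle wells are then already inhibited, leaving no window to titrate. Normal total protein and recovery after passaging both fit, and slow dissociation from the kinase would add to the effect.

To correct it, wash three times with warm medium containing 10% serum or 0.5 to 1% BSA, allowing 15 to 30 minutes at 37°C each time, because protein extracts lipophilic drug much better than saline does. Seed into fresh plastic, then change the medium after attachment and again before dosing. Recovery time is hard to predict, so compare phospho-to-total ratios after 0, 24, 48, 72 and 96 hours of washout, extending to 7 and 15 days if needed, alongside naive cells and cells kept on drug. Use the shortest interval that restores a stable vehicle signal near the naive level, and recheck the phenotype of interest then, since time off drug may erase it. Handle control cells identically. A covalent inhibitor will also require time for new target synthesis.

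The main alternative is reversible adaptation, such as increased phosphatase activity or reduced autocrine ligand. The quickest way to distinguish them is to put the overnight medium from pretreated cells onto naive cells for 1 to 2 hours, alongside medium from untreated cultures. Suppression points to carryover. A negative result does not exclude drug retained inside cells, which LC-MS of a washed pellet can detect. If the drug has cleared but phosphorylation stays low, adaptation is likely, and a brief ligand pulse may restore the window if the target is ligand responsive.

If adequate washout takes too long, pretreat at a lower concentration or compare the groups under continuous exposure, maintaining each test concentration through several medium changes. Normalize each group to its own vehicle only once that signal is well above background, and report the absolute phospho-to-total ratios too, because residual inhibition can distort an IC50 even when the plate passes.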